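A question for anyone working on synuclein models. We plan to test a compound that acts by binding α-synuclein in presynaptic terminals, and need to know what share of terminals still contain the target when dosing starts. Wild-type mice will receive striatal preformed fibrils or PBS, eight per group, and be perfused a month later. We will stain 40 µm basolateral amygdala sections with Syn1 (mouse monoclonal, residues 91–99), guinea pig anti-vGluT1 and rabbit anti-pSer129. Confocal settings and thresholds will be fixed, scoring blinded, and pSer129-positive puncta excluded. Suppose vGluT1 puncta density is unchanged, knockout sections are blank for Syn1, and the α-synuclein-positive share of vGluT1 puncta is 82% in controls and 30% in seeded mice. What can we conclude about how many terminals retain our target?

The Syn1-positive share of vGluT1 puncta falls from 82% to 30% while puncta density holds steady, so wholesale loss of excitatory terminals is an unlikely explanation. Blank knockout sections argue against cross-reactivity and ordinary mouse-on-mouse background. Fixed settings and blinded scoring make observer bias an implausible source of so large a difference.

Those controls establish that staining means α-synuclein is present. The dosing question needs the reverse to hold, so that absent staining means absent protein. That is reasonable for the soluble and vesicle-bound protein in normal brain, but these mice were seeded specifically to change its conformation. Residues 91–99 lie at the edge of the fibril core and partly within it, so assembly could hide the Syn1 epitope while the protein stays in the terminal.

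Excluding pSer129-positive puncta removes recognizable inclusions, but aggregation does not require phosphorylation, and C-terminally truncated protein can lack that site altogether. Small unphosphorylated assemblies could therefore escape both antibodies. The exclusion also discards terminals that plainly contain α-synuclein, so the 30% describes only the remaining population.

Real depletion is quite plausible too, because growing inclusions can draw protein away from synapses. Even then, a terminal that drops below a fixed threshold need not be empty. Depletion and masking would produce the same numbers here, yet they have very different implications for a compound that might bind assembled protein. Poor antibody penetration is less worrying because it should affect both groups similarly.

My reading is that about 30% of pSer129-negative excitatory terminals retain detectable, Syn1-accessible α-synuclein, which is an approximate floor for the share containing the protein. We cannot conclude that the other 70% have lost the target. Before using the figure for dosing, I would stain adjacent sections from both groups with a knockout-validated antibody against the extreme N-terminus, outside the core. Recovery toward control values would indicate masking, whereas a similarly low share would support depletion. I am confident about this limit on interpretation, but unsure how much masking actually occurs.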